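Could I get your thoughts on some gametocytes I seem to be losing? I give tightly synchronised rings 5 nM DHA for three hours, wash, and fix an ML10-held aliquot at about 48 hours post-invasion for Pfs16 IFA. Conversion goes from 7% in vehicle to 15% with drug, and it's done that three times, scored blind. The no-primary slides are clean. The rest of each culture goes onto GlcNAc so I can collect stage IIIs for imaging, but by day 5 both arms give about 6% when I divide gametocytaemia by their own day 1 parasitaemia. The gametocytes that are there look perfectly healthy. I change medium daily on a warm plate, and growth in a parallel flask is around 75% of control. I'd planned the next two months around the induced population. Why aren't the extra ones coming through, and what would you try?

My best bet is that the extra positives were never developing gametocytes. After a ring-stage DHA pulse, Pfs16 positivity can rise within that cycle without extra conversion, possibly because the drug switches on some gametocyte genes. Blinding and clean controls can't exclude this. For now, report increased Pfs16 positivity, and base conversion on unmistakable D-shaped or elongated forms on day 4 or 5, giving gametocytaemia too. Keep adding GlcNAc before reinvasion so both readouts follow the treated generation.

One more run can check the alternatives:

- Real gametocytes could be delayed or dying. Follow both arms daily to day 7 with Giemsa, Pfs16 and MitoTracker, counting per red cell. Delayed cells should catch up. If available, use a gexp02 reporter line: no early rise argues against conversion, while a rise then loss suggests death, so reduce the dose or treat later.
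- Your denominators may differ. IFA can miss dead parasites that day 1 smears include, so recount both with identical criteria. A 25% loss only turns 7% into about 9%, though, so this is at most a partial explanation.
- Only the IFA aliquot sees ML10, and held, damaged schizonts might stain. Check your existing slides for multinucleate positives, and compare with and without ML10 before egress. One nucleus doesn't prove conversion, since stalled asexuals can have one too.

Alongside that time course, try pulsing trophozoites, where DHA can induce conversion, adding GlcNAc and scoring only after reinvasion. Pfs16 is reasonable in that next cycle. Hold off committing the two months until stage III yield rises. If you simply need stage IIIs, induce with choline depletion and restore complete medium at reinvasion, or scale up untreated cultures.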